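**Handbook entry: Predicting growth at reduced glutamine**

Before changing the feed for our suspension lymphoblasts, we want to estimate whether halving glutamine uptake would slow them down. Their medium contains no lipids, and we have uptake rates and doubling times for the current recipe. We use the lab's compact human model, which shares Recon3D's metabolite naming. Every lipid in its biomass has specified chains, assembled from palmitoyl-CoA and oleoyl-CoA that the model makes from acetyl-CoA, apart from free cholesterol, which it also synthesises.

A lipid-free growth simulation needs a network repair when biomass depends on placeholder acyl groups that nothing produces, as happens with Rtotal, Rtotal2 and Rtotal3 in Recon3D 3.01. Our model builds its membrane lipids directly from real acyl-CoAs. It has no such placeholders to connect, so follow the standard procedure.

1. Shut any sinks and demands that are not part of the growth or maintenance requirement. An open sink can feed the model material absent from the flask.
2. Permit uptake only of oxygen and medium ingredients, using measured rates wherever possible. Concentrations describe what is available and are a poor guide to consumption.
3. Leave secretion at its defaults, because a steady state needs outlets for waste.
4. Maximise biomass and compare it with ln(2) divided by the doubling time. This shows whether the baseline is credible.
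5. Halve the glutamine uptake limit and solve again. Keep the other bounds fixed so that any difference has a single cause.
6. Try the reduced feed in a small culture before adopting it, since cells may adjust their uptake of other nutrients.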